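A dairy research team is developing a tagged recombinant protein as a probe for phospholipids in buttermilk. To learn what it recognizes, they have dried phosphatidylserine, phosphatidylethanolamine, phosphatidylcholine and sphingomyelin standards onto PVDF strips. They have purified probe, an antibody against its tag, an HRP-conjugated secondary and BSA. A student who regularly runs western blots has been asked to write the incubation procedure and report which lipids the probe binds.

Put the dried strips directly into fresh blocking buffer that already contains the probe.

**Question 1. What exactly should the procedure say?**

Add probe at 1–5 µg/mL to newly prepared 3% BSA in PBS with 0.1% Tween 20. Submerge the untreated strips and rock them for 1.5 hours at room temperature. Wash in PBS with Tween four times, for 10 minutes each, and continue with the antibodies.

**Question 2. Why should the student drop the familiar separate blocking step?**

It can make a lipid that binds look like one that does not. BSA given a head start is thought to obstruct the head groups, whereas simultaneous addition lets the probe compete for them. Background generally stays low because BSA outweighs the probe by several thousandfold or more.

**Question 3. How far can the outcome be trusted?**

The advice rests on a handful of interactions, so the student should try both orders on matching strips, with equal probe incubations and a shared exposure. Either order can yield false positives. An unrelated protein with the same tag checks specificity, and microscale thermophoresis can confirm binding.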